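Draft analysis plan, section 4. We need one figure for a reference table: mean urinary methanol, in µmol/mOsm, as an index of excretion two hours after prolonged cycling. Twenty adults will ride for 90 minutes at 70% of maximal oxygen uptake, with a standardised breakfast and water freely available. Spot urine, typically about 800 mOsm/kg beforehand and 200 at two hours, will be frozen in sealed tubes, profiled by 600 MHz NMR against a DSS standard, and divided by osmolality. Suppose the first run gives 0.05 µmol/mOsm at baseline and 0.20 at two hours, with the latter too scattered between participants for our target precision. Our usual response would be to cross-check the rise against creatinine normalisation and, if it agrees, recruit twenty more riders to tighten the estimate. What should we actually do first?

A fourfold rise with wide scatter could be a real but variable response, in which case more riders would help. But osmolality has fallen fourfold over the same interval, so I want to undo the division. At baseline, 0.05 times 800 gives 40 µmol/kg. At two hours, 0.20 times 200 also gives 40. On these typical values, methanol concentration has not moved.

Could that be an analytical accident? Methanol is volatile, but the tubes are sealed and frozen. A constant contaminant could produce a flat concentration, though nothing stated points to one. A fault in the DSS reference would have to cancel a real change almost exactly. Breakfast could supply methanol from fruit or pectin, but it is standardised, and there is no concentration rise to explain.

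The kidney offers a simpler account. Methanol is small, uncharged and crosses membranes readily. As water is withdrawn from the tubule, methanol diffuses back too, leaving urine close to the concentration in body water. Dividing by osmolality assumes that a solute is concentrated and diluted along with the rest, and methanol largely is not. A rider who drinks freely and reaches 100 mOsm/kg would score 0.40, while one at 400 would score 0.10, with identical methanol concentrations. That could account for much of my scatter.

Would creatinine catch this? It is diluted by the same water, so it would probably show a similar rise and falsely reassure me. More methanol may really leave per hour if urine flow increases, but that would reflect the diuresis, and spot samples do not measure the rate. Twenty more riders would tighten a mean that may depend mainly on how much they chose to drink.

I am confident that this normalisation is unsuitable for methanol, though less sure how much scatter it explains, since I have only used typical values. I would hold recruitment and the table entry, skip the creatinine comparison, and first replot each rider's existing data as unnormalised methanol concentration against osmolality, pairing the two time points. If concentration stays roughly level as osmolality falls, the table should give µmol/L, labelled as a concentration and not as an excretion index.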